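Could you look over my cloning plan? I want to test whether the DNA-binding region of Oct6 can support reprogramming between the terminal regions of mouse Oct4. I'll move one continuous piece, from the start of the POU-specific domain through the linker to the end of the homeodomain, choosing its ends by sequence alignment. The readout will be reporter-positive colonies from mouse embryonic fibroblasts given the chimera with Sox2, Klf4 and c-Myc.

Your alignment will do. Extra care is needed when a junction falls between the linker and the adjacent basic motif, where one stray Oct6 arginine can all but abolish the activity of a linker-only chimera. You are transferring linker and motif together inside a larger piece, so wherever the alignment divides them, you get the same protein.

Clone the piece using your chosen ends, verify the two outer joins, and count colonies beside wild-type Oct4. Interpret the outcome as the effect of exchanging the whole DNA-binding region.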